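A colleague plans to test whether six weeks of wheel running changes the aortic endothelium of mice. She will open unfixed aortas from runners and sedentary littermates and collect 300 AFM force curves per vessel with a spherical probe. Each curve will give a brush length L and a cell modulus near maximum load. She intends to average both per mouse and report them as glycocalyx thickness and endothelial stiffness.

The acquisition can stay, but the averaging should wait. Excised mouse aorta can be a patchwork. Sites with glycocalyx fit as long and soft, whereas depleted sites fit as short and about five times stiffer. That short length is most likely the cell's stiffening with depth, misread as a brush. Averaging across patches lowers length and raises modulus, so if running changed only coverage, she could wrongly report a thicker coat on softer cells.

She should first plot log deep modulus against log L for each vessel. If two clusters appear, she should treat a paired piece with hyaluronidase at 5 U/ml for 2 h. Curves should move into the short, stiff cluster while both centers stay roughly in place. Failing that, she needs a glycocalyx stain before calling anything depleted.

My recommendation is to keep her averages if there is one long, soft cluster. With two that pass the digestion check, she should try classifying the curves, for example with a two-component Gaussian mixture, and compare covered fraction and covered-site length as separate outcomes.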